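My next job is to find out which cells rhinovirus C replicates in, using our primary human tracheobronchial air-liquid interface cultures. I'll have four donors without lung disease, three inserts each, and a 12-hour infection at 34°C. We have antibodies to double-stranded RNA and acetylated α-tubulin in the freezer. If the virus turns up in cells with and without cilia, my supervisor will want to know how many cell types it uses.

I couldn't answer that with those two antibodies. In this system the viral RNA is found mainly in FOXJ1-positive cells, and only some of those have an apical tuft. I could end up describing one lineage as two target populations. Since this rests on pictures that weren't quantified, and different labs see different things, I'll check it in our donors.

So the important purchase is anti-FOXJ1. I'll stain it with the other two, keep one insert per donor as a mock, and collect stacks at 1 µm spacing. Orthogonal views will let me connect each nucleus to its apex. Every infected cell gets one entry for FOXJ1 and another for cilia.

I shouldn't write "deciliated" for the bare ones. Their tubulin may have moved during infection, or they may be too young to have cilia.

Lots of tufted, FOXJ1-negative cells would send me looking for another lineage marker. I expect instead to find bare, FOXJ1-positive ones, and I'll count those with the ciliated lineage and give my supervisor the tuft numbers separately.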